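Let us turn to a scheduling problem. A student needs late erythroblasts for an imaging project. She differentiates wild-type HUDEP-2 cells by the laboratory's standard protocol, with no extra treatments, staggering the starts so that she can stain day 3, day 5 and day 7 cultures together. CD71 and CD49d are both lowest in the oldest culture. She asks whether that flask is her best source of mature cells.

Before answering, ask whether anything has separated these markers from the process they normally follow. That can happen when erythroblasts cannot make enough heme or become loaded with iron, as in models of sideroblastic anemia. Both signals may then sink together while the nuclei stay immature, and you would need stained cytospins to tell you which culture is ahead.

Now look at what is in her flasks. These are wild-type cells under the standard protocol, and the only variable is time. Nothing has interfered with their heme or iron. This is normal terminal differentiation, the very setting in which the markers were calibrated.

So she should proceed in the ordinary way. She excludes dead cells and doublets, selects the CD235a-positive population, and draws the same CD71 and CD49d gates on all three samples. The flask with the largest share of live cells low in both is the richest in late forms, and her data point to day 7. She can sort from that gate and begin imaging.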